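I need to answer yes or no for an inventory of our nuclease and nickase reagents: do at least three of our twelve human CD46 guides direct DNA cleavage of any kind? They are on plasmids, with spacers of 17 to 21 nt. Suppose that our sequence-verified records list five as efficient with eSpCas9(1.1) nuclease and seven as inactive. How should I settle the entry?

The easy route is to count nuclease positives, though that scores an activity through a consequence it needn't have, and such counts run low. Tracing NAD+ production by label can similarly miss a real increase, probably because the labelled ring gets swapped out along the way. Some of my seven might well work in D10A nickase pairs, where each guide has to get only one strand cut.

To mislead me, though, those hidden positives would have to carry the total across the threshold. Five already exceeds three, and a guide that cuts both strands certainly directs cleavage. Whether the true number is five or twelve, the answer is the same, and I'm not choosing or discarding any guides. I'll use the nuclease records, enter yes, and run nothing further.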